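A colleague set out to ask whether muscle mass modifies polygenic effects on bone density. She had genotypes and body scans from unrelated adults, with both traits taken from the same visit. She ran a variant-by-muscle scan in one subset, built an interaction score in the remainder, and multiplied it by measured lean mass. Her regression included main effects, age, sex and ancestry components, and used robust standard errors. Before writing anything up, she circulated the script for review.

The product term needs to change. Lean mass is heritable, and bone density could plausibly modify its genetic effects. If so, lean mass includes a component g×Y, where Y is density and g is a genetic value. Your scan would recover g, leaving something like g²×Y in your product. That predicts density even when muscle modifies nothing. Your held-out participants share the same structure, and robust standard errors leave a biased coefficient where it is.

**Multiply by a polygenic score for lean mass instead.** An additive score lacks the troublesome component. With E standing for lean mass, I would rerun the work as follows.

Keep separate discovery and target sets, say 80:20, and standardize E and Y. For each dosage Gⱼ in discovery, retain your scan, Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates, and add a second, E ~ dⱼGⱼ + covariates. In the target set, form S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ, and standardize all three. Continue only if S_E usefully predicts lean mass. Then test β₄ = 0 in:

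Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε.

Notice that measured lean mass and S_int keep their main effects. Next, make density the exposure and lean mass the outcome, and redo both scans, the scores and the regression. Adjust for both directions and any other pairs you tried.

Expect less power, particularly if you replace density with an uncommon diagnosis. The approach has been assessed mostly in simulations, and my point about robust errors rests on algebra. You can check both by simulating null and one-way interactions on your genotypes, with and without exposure-dependent residual variance, and testing each direction.

If only one direction is significant and both had reasonable power, report directional asymmetry without claiming causation. If both are significant, modification may run both ways. If only your original model gives a signal, call it unresolved.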